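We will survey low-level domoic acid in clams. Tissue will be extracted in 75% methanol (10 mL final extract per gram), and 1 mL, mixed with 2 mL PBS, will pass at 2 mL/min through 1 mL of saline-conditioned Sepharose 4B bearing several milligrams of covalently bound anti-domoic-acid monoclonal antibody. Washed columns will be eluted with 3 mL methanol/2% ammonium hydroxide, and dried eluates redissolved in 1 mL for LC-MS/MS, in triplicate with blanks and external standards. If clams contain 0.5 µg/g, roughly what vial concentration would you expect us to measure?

At 0.5 µg/g and 10 mL of extract per gram, the extract contains 50 ng/mL. The 1 mL aliquot therefore delivers 50 ng of domoic acid to the column, and adding PBS changes the volume without changing that amount.

The loading mixture still contains 25% methanol, which raises the question of whether binding could weaken enough to let analyte through. Antibodies generally tolerate brief exposure to about this level, and loading takes only 1.5 minutes. There is also a large reserve of capacity. The load is about 0.16 nmol, while several milligrams of IgG provide nominally tens of nanomoles of sites, roughly a hundredfold excess or more. Even if only a tenth were active, their concentration in the bed would be a few micromolar, far above the roughly nanomolar dissociation constants typical of such antibodies. Methanol would have to almost abolish binding to cause substantial breakthrough, which is unlikely at this dilution.

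Three bed volumes of ammoniacal methanol should release the bound analyte, and domoic acid is not volatile, so it remains on drying. Redissolving in 1 mL restores the original aliquot volume, giving no net concentration or dilution. The cleanup also removes most of the salts and matrix that would suppress ionisation, making external standards reasonable.

Expect roughly 50 ng/mL (0.05 µg/mL) in the vial, probably slightly less after ordinary handling losses.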